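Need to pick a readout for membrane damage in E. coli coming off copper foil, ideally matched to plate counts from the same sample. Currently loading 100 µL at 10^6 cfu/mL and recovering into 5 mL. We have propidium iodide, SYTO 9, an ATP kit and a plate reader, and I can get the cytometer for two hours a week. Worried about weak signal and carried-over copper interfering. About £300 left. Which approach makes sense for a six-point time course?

Use SYTO 9 and propidium iodide on the cytometer. You have at most 2 × 10^4 cells/mL after recovery, which is far too few for those dyes in a plate reader but countable by flow.

For more signal, try loading 10^8 cfu/mL, grown the same way, giving up to 2 × 10^6 cells/mL in 5 mL. In wet films on copper, density often barely changes the log reduction. That may not hold in your setup, so first compare kill at both densities side by side with three cultures.

If it differs, keep 10^6 and recover into 1 mL if the foil allows, giving up to 10^5 cells/mL. Either way, use filtered HEPES-buffered saline with about 0.1 mM EDTA to bind copper, keeping it low because EDTA itself disturbs the outer membrane. Plate an aliquot immediately, then stain 500 µL with roughly 5 µM SYTO 9 and 30 µM PI for 15 minutes in the dark. Trigger on fluorescence, checking that dead cells still register, and aim for 2,000 to 5,000 cells.

Stagger the inoculations so all six exposures finish just before your slot, and run one biological replicate weekly for three weeks. Include live cells, isopropanol-killed cells and stained buffer. In the first session, also put live and killed cells into a cell-free foil rinse to check for dye interference, and plate the live ones to confirm killing has stopped.

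Spend the money on counting beads, since badly damaged cells can lose staining and vanish from your gates. If flow proves troublesome, collect stained cells on black polycarbonate filters and borrow a fluorescence microscope. I'd skip ATP, because it mixes leakage with metabolic changes and copper inhibits luciferase.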